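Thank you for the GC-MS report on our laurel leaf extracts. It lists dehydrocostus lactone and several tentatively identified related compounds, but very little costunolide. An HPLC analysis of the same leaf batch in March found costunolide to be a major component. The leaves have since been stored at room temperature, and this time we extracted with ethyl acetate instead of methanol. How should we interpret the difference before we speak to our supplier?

The likeliest explanation is the change in analytical method, so the GC-MS result should not be taken as evidence of poor leaves. Costunolide is heat sensitive and readily undergoes a Cope rearrangement to dehydrosaussurea lactone in a hot GC inlet or column. One or more of the tentatively identified compounds may therefore have formed during analysis. Dehydrocostus lactone occurs naturally in laurel and tolerates GC much better, so it can appear dominant even in an extract rich in costunolide.

Some real loss during storage is the next possibility, particularly if the leaves were ground, damp or exposed to light. The solvent is the least likely cause, because ethyl acetate extracts costunolide well, although recovery from dry leaves can differ from that with methanol.

The quickest check is to run the present extract by the March HPLC method. Evaporate an aliquot below 35 °C, redissolve it in methanol or acetonitrile, and measure it against a fresh costunolide standard, typically at about 210 nm. If costunolide is abundant, the GC analysis explains the discrepancy. Injecting that standard under the reported GC conditions would also show which listed peaks are heat products.

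If HPLC also finds little, extract the stored leaves with each solvent in triplicate, otherwise following the March procedure, and compare results in milligrams per gram of dry leaf. A low result with ethyl acetate alone points to extraction, while low results with both point to storage. Any leaves or extract kept frozen since March would be a valuable control. Check too that the March peak was identified with an authentic standard, and confirm it by LC-MS if there is doubt.

I would raise a quality concern only after these checks, since the March result suggests the batch was sound. For future deliveries, agree on an HPLC specification with your supplier, test on receipt, and keep a sealed reference sample at −20 °C.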